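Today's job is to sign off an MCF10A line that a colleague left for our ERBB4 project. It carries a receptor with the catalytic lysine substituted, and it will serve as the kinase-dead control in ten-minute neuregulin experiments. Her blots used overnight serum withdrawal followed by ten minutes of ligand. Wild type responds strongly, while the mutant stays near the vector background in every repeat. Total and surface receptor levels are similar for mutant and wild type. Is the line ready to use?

Ordinarily I'd judge from the starve-and-pulse blot, whose flaw is that activating variants can pass for wild type. If I were trying to exclude activation on the strength of such a match, I'd need lysates after eight days in serum without EGF, with and without sustained neuregulin. This line, though, only has to lack the ten-minute response, which is exactly what she measured. Wild type shows that the ligand worked, and the mutant reaches the surface in normal amounts. I'll accept the blots as they stand and release the line as our control.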